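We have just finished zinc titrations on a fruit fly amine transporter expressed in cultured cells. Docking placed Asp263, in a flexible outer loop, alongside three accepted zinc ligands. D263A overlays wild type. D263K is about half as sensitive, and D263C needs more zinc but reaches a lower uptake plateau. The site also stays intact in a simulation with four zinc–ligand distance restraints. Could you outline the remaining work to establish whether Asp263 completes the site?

Lysine and cysteine substitutions can change zinc inhibition even at a position that does not contact zinc. Lysine's charge acts over a distance, and cysteine can offer the metal a new contact. Your most telling result is therefore the unchanged alanine curve, which puts the docked loop in question.

1. Reopen the search. Examine models of each conformation for other acidic residues, histidines and cysteines near the accepted ligands. Note their domains and whether water reaches them, then mutate the plausible ones to alanine.

2. Complete the Asp263 series with glutamate to test tolerance for length. Histidine is optional, as its bulk may prevent surface expression. Interpret only constructs with adequate surface levels and uptake.

3. Measure from submicromolar to millimolar zinc. Run wild type and a mutant missing an essential ligand in parallel, the latter to show low-affinity background inhibition.

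4. Fit both a single component and v/v0 = f/(1 + [Zn]/K1) + (1 − f)/(1 + [Zn]/K2). Here v/v0 is the proportion of zinc-free activity remaining, K1 and K2 are the high- and low-affinity IC50 values, and f is the fraction inhibited with high affinity. Report K1 and f, since D263C may raise both, although neither change proves coordination. If one component suffices, use the background control to distinguish a lost site from complete inhibition through it.

5. Repeat the simulation without zinc restraints. Geometry that you imposed cannot confirm itself, and even an unrestrained stable site is not proof.

6. Find or obtain a zinc-bound structure and measure the metal's distance to Asp263 and its rivals. A structure captures only one state, but it outweighs a docked loop.

Until then, report that the Asp263 side chain is dispensable for inhibition and its contact is doubtful. The evidence behind this caution is limited and labs disagree. Some sites still bind zinc after losing a ligand, so let the new mutants and the structure test whether yours does.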